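At 500 µM arsenite, prostate cancer cells on an androgen receptor blocker form stress granules, clumps of RNA and protein, on time even with the receptor knocked down. Under mild stress, early samples show a delay. The heavy dose probably overrides the receptor's contribution.

My virology reading has something similar. Defective viral genomes reduce how much reporter genome gets packaged into particles, yet recipient cells given extra replication proteins can glow almost normally, probably because the surplus relieves competition.

In both, I see a test so generously driven that an impaired system passes.

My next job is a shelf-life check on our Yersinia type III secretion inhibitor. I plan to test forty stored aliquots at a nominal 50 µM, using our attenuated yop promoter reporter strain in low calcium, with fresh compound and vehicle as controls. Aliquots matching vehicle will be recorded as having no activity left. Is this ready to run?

I would be calling secretion normal from a strongly induced response further downstream, which impaired bacteria might also deliver. My aliquots correspond to the knockdown or defective genome, and promoter output to the granules or glow. A partly degraded aliquot could be logged as dead, exaggerating the decay.

Those assays are rescued by gentler conditions, but I have no evidence that this one would be. Its feedback apparently needs about 70% inhibition of secretion, a rough figure, and 30–50% can leave expression unchanged.

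So it isn't ready. I'll measure secretion for all forty with YopM–β-lactamase, mixing 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and reading at 490 nm after 30 minutes. I'll scale results between vehicle and a secretion-null control, allowing for cell density.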